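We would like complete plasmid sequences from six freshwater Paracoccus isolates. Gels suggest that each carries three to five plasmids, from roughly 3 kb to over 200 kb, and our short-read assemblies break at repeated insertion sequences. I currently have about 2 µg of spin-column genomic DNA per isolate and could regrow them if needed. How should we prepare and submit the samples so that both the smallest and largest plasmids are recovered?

I would regrow the isolates, extract high-molecular-weight total DNA, and request Oxford Nanopore sequencing with a rapid barcoding library and no size selection. Long reads span insertion sequences, while the transposase opens small circular plasmids that ligation libraries tend to miss.

Grow from early stocks with minimal passaging and harvest in late exponential phase. Use gentle lysis with a gravity-flow genomic column or a high-molecular-weight kit, avoiding vortexing. Plasmid minipreps alone would lose the largest replicons. Aim for 1 to 2 µg per isolate at about 50 ng/µL by Qubit, with A260/280 near 1.8, A260/230 around 2.0 or higher, and most DNA above 30 kb. Ship it chilled in 10 mM Tris, following the provider's requirements.

Submit these as bacterial genomes, asking for about 100-fold coverage, a read N50 above 10 kb and all raw reads. Assemble with Hybracter, which includes dedicated plasmid recovery, and supply your existing short reads. Avoid aggressive length filtering, which discards small plasmids.

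Check circular contigs against your gels, remembering that supercoiled DNA migrates differently from linear markers and small plasmids can assemble as tandem duplicates. If a small one is missing, sequence a miniprep separately.

If time is tight, your existing DNA will probably resolve most insertion sequences provided it runs mainly above 15 to 20 kb.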